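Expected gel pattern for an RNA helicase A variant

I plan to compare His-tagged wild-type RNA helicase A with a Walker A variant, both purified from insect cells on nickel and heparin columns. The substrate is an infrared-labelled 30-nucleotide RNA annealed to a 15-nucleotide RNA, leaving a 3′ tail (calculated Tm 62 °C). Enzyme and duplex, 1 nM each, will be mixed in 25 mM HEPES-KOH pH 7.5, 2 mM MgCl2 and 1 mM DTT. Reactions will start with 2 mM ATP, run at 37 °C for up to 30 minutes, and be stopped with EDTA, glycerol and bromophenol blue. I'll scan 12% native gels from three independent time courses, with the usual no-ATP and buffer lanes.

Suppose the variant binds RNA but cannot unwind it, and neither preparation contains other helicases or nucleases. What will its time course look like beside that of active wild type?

The labelled strand starts in a duplex and can finish as duplex, free strand or protein-bound RNA. During incubation, it could in principle be released without enzyme, since a Tm calculated for higher strand or salt concentrations overstates stability at 1 nM. However, dilution would cost roughly 10–15 °C of a 25 °C margin, and 2 mM magnesium stabilises RNA pairing well. A 15-base-pair RNA duplex should therefore lose little in 30 minutes. EDTA removes the magnesium, but cooling the stopped samples and running a cool gel compensates. The buffer and no-ATP lanes would reveal any leakage.

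Once released by wild type, the strand could find its partner again, as there is no trap. At 1 nM or less in this low-salt buffer, reannealing should take roughly tens of minutes to hours. That may lower the plateau, but is unlikely to erase the product if samples are loaded promptly.

Finally, the stop mix contains no denaturant, so some RNA could remain bound to either protein and run near the well. With only 1 nM enzyme, occupancy is likely to be partial, and complexes can dissociate during loading and running. Retention would take some signal from the free bands without generating single strands in the variant lanes. If it appears, SDS and proteinase K in the stop will release it.

The variant should therefore give a flat time course, with the duplex band persisting through 30 minutes and no single-stranded signal above the no-ATP and buffer backgrounds. Any shifted material should stay roughly constant. Wild type should show an ATP-dependent decline in duplex and a growing, faster-migrating band of free labelled strand, probably levelling off short of complete unwinding.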